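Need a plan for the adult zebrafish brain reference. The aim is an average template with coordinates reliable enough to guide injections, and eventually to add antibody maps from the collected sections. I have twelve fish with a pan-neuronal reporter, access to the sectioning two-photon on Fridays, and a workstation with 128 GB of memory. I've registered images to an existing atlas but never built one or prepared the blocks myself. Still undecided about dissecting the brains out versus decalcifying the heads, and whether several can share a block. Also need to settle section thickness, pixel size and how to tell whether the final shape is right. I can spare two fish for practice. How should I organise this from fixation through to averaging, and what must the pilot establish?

I'd use decalcified heads, because they preserve brain shape and the skull landmarks needed for injections. Dissected brains cut more easily, but are the fallback if heads tear. Try one head first, then use the second practice fish to refine the method or test dissection. Match the remaining ten for age and size, and record sex.

Fix in 4% paraformaldehyde for about 24 hours at 4°C, then decalcify in 0.5 M EDTA, pH 7.5 to 8, for five to seven days in the dark, with regular changes. Avoid acid, which quenches fluorescent proteins. Remove the hard lenses and embed in 4 to 5% oxidised agarose, crosslinked with borohydride so that it grips the tissue. Mix roughly 90 µm fluorescent agarose beads into the embedding medium, ideally a few hundred per plane. They reveal sideways drift, which can shear a smooth-looking stack by up to a few hundred microns. Start with one head per block, moving to two or three, identifiably arranged, once cutting is reliable.

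Begin with 50 µm coronal sections, 1 to 2 µm pixels and optical planes every 5 to 10 µm, starting about 30 µm below the cut. A brain needs roughly 100 sections. Collect them in order and store them in cryoprotectant at −20°C.

The pilot must show that fluorescence survives, the skull cuts without dislodging the brain, successive stacks join without gaps, your antibodies work, and a run fits into Friday. Use overlapping stacks to check continuity. Your instrument may drift little, so measure it by following bead centres across cuts. For shape, compare with contrast-enhanced micro-CT or MRI if compatible with your labels, or at least calibrated dorsal and lateral photographs taken before processing. Averaging will not remove distortion shared by every fish.

Correct illumination and stitch. Since a sphere's cross-sections share one lateral centre, solve for all section offsets together from beads seen in at least two sections. Subtract the offsets and check that beads left out of the fit don't lean. Then mask the brains and downsample to 10 µm isotropic voxels, which your workstation will handle comfortably. Build the template in ANTs using rigid, affine and then SyN registration, with about four template iterations. Check landmark errors on fish left out of a trial build, and use the Adult Zebrafish Brain Atlas to guide annotation. Later, register each stained section to its own block-face image first, using the beads if they remain visible.

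Express coordinates relative to visible skull landmarks, and budget a few additional fish for dye injections to measure real targeting error.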